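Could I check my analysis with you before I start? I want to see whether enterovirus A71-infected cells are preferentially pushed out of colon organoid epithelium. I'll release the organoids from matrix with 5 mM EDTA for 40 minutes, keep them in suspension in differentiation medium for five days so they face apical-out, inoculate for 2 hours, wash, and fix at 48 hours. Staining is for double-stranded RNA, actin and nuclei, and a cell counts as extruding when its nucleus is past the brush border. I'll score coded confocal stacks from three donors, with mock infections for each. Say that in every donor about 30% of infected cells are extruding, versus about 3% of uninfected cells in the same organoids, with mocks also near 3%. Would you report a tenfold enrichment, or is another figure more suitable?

Taking away the matrix removes the cue that keeps the basal surface facing outward, so the organoids evert while remaining a polarised epithelium with tight junctions. Extruded cells then leave towards the medium, and a nucleus beyond the actin-rich brush border is a sensible marker for them.

I do wonder whether EDTA and life in suspension could be causing the shedding. But the EDTA exposure ends five days before inoculation, and infected and uninfected cells share the same organoid, medium and handling. If the format were destabilising the epithelium, the neighbours and mocks should be shedding heavily too, and both sit at 3%. Their agreement also argues against infection loosening the whole sheet. Whatever the format contributes to the baseline, the excess belongs to the infected cells, and that is the comparison you are asking about.

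So yes, I would report that infected cells were about ten times as likely to be extruding as uninfected cells in the same apical-out organoids at 48 hours. Give the underlying 30% and 3% alongside it, with the mock value. Calculate the ratio for each donor, show all three, and summarise them as a geometric mean with a confidence interval, treating donors as the replicates. A logistic model would give an odds ratio of about 14, but the tenfold ratio of proportions is easier to read and says exactly what you mean.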